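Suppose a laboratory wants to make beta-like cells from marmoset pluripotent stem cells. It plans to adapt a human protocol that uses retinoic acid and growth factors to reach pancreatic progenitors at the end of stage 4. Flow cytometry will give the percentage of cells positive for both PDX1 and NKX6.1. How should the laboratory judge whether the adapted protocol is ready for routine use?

Most people would first count double-positive cells. However, in at least one human protocol without BMP inhibition, plentiful double-positive progenitors express intestinal CDX2 and give very few beta-like cells. For the marmoset cultures, therefore, co-stain CDX2 and divide triple-positive cells by all PDX1+/NKX6.1+ cells. Carry a sister well through endocrine induction. If co-expression is high and induction poor, try 50 ng/mL Noggin throughout stages 2–4, which helps in that human protocol, alongside the original recipe. Because low CDX2 does not guarantee success, adopt a recipe on its C-peptide+/NKX6.1+ yield.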